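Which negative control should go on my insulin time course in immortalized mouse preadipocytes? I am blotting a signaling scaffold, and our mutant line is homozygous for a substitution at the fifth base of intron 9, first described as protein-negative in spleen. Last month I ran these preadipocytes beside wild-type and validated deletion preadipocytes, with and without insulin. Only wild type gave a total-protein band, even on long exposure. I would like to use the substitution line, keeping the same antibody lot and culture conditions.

Use the substitution line, and expect its lanes to be empty.

Alleles like this cause trouble when their reputation as nulls comes entirely from another cell type. A change beyond the first two bases of an intron may allow some normal splicing, or an in-frame skip, so protein that was undetectable in spleen could turn up elsewhere. With only the spleen result, you would need to plan for a band until you had tested your cells against a validated deletion.

You have already done that test. You used the relevant cells, included stimulation, and probed total protein with the antibody you will use again. The wild-type band showed that detection worked, while the mutant matched the deletion. Some splice mutants really are nulls, and yours behaves as one in this assay.

Run the time course as planned, with equal protein per lane, untreated and insulin-treated mutant samples on the same membrane as wild type, and your normal loading control. There is no need to repeat the validation first.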